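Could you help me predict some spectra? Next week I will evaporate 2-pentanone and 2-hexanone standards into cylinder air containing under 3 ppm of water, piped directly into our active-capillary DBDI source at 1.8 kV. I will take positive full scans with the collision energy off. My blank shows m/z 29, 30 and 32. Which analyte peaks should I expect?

Expect mainly fragments: m/z 45 from both, plus 55 from 2-hexanone. Although 30 is NO⁺, adducts are unlikely to dominate. Your 29 is probably N₂H⁺, which protonates ketones with an energy release equal to the proton affinity difference, about 320–350 kJ/mol. That destroys nearly all the MH⁺.

The mechanism is inferred, so check it. Send three quarters of the flow through pure water, allow at least eight minutes, and collide the recovered 87 and 101 with argon near 20 V. Their major fragments should match your dry scans.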